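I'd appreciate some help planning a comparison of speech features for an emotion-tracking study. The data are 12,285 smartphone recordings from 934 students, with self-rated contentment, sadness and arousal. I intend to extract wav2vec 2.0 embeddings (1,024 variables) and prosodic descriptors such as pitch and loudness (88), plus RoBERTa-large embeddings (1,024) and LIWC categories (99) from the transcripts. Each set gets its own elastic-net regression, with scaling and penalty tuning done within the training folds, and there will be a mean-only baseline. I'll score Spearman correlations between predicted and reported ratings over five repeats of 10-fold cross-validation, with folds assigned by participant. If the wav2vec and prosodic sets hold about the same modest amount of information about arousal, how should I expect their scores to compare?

Expect similar, modest Spearman correlations from both sets, with both predicting better than the mean-only baseline. Any small gap is more likely to favour prosody.

It is tempting to think that 1,024 variables must have an advantage over 88, but that would require scoring the models on data that had influenced their fitting. Your scaling and tuning stay inside the training folds, and the test recordings come from different people. Extra variables can therefore raise the expected score only by supplying usable information about arousal, and you have supposed that the two sets hold about the same amount.

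If anything, the larger set pays a small price, because more coefficients must be estimated to recover the same signal. With roughly 11,000 training recordings from about 840 people per fold, and a penalty that handles correlated predictors well, that cost should be slight.

Use identical folds for both sets and report the paired difference in correlation. Get its interval by bootstrapping participants, since the 50 folds are not independent replicates.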